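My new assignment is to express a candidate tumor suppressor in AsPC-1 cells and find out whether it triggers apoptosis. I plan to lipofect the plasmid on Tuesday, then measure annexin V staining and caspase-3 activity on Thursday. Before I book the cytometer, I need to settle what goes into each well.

I should use ordinary lipofection, with an empty vector control at matched DNA and lipid doses. Lipofection itself can kill over half of a sensitive cancer line, and for routine expression I would counter that with the caspase inhibitor Q-VD-OPh. Here, though, apoptosis is my readout, and blocking caspases would suppress the very response I want to detect. Untransfected wells will reveal how much death the procedure causes. I'll leave the inhibitor out, harvest floating and attached cells together, and judge the gene by how far apoptosis exceeds the empty vector level.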